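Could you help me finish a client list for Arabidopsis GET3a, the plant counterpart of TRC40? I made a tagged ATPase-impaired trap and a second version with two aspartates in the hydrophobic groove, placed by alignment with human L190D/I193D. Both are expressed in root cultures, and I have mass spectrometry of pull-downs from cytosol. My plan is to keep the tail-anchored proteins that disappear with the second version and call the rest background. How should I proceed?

Read each candidate's transmembrane segment before deleting anything, and flag central histidines. Aspartates can change which tails a groove accepts. Human L190D/I193D loses ordinary clients, even those with backup targeting routes, yet retains golgins with such a histidine. Your filter could discard their plant counterparts.

Make a third trap with lysines at the same two positions. Pull down all three, alongside wild type and empty vector, from ultracentrifuged cytosol without detergent or crosslinker. Divide client signal by bait signal, compare each mutant with the original trap, and confirm both gains and losses by blotting.

Loss with aspartates supports ordinary groove binding. Retention with aspartates but loss with lysines suggests charge-sensitive groove binding, so keep those candidates. Retention with both suggests another binding mode, possibly chaperoning.

The histidine clue comes from only three related human golgins, and its electrostatic explanation is a hypothesis. Check that your plant mutant loses a known ordinary client, then replace the histidine in a retained candidate to see whether retention depends on it.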